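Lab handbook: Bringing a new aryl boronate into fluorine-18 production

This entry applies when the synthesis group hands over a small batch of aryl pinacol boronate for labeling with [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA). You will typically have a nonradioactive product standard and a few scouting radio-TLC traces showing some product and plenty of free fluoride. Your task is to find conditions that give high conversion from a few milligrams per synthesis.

The common habit is to heat everything together and answer poor conversion with more precursor. That can forfeit about half the conversion at low loading and exaggerate how much boronate you need. Change the order of addition first.

1. Dissolve 7 µmol boronate (mg = µmol × molecular weight / 1000) in 300 µL DMA, and equimolar copper complex in another 100 µL. Separate vials let copper meet fluoride first.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate, since this chemistry favors little base. Redissolve it in 200 µL n-butanol. This sets butanol:DMA at 1:2, and much less alcohol lowers conversion.
3. **Add only the copper and stir for 5 minutes at room temperature.** This is the key step. It may form a copper–fluoride complex that eases transmetalation, although that is unproven.
4. Add the boronate and stir at 110 °C for 10–15 minutes to label it. Cool and quench with 1 mL water.
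5. Compare replicates with and without step 3 by radio-TLC. The supporting evidence is narrow, and five minutes is an unoptimized working value.
6. With step 3 in place, lower boronate and copper together while conversion stays above target. Curves obtained without it will mislead you. Excess copper offers little and must be removed later.
7. Select the heating time t, in minutes, that maximizes conversion × 2^(−t/109.7), because the product decays while you heat.
8. Verify identity by HPLC co-injection. Check separation from the protodeboronated arene with an authentic standard, because it can elute nearby and bind the same target.

Do not expect this sequence to rescue a hindered, ortho-substituted boronate. Other fluoride sources and precursor classes need their own comparison.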